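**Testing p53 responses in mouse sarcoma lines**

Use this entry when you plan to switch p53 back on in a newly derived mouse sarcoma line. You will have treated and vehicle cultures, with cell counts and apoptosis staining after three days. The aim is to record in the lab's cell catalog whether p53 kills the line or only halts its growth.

These readings usually come from cells left on plastic after washing. In Kras-driven mouse lung lines, that format can miss apoptosis that Matrigel reveals. Results vary between labs, and the effect is not established in sarcomas.

1. Grow Matrigel cultures alongside monolayers, since plastic alone might suggest only arrest.
2. Score cleaved caspase-3 against vehicle within each format, as backgrounds may differ.
3. Also score monolayers with all floating cells included, to test whether lost cells explain any gap.
4. Keep both formats unless monolayers match the gels' rise, and always count floating cells if matching requires them.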